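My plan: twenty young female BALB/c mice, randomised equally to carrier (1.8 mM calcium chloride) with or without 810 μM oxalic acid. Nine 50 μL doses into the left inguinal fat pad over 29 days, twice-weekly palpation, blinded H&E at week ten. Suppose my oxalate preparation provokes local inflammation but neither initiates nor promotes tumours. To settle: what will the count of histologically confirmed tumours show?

The main thing to consider is whether inflammation could be counted as tumour. At 810 μM oxalate and 1.8 mM calcium, your preparation is far above calcium oxalate solubility, so you will probably be injecting some crystals. Nine doses into one fat pad could leave granulomas, fat necrosis or fibrosis, and the inguinal lymph node may enlarge. Any of these could feel like a tumour, so palpation may well show more lumps in the oxalate group.

To alter your endpoint, however, those lesions would have to fool the pathologist. Reactive fibroblasts and regenerating ducts can look atypical, but macrophages, giant cells and scarring around preserved ducts are normally distinguishable from neoplasia on H&E. Week ten also falls about six weeks after the last dose, giving acute changes time to settle. Misclassification is therefore unlikely, provided masses and hyperplasia are not themselves scored as tumours. Polarised light can reveal retained crystals, and a cytokeratin stain can help with an ambiguous focus.

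The other possible source is spontaneous disease. BALB/c females do develop mammary tumours, but mainly much later in life. The background incidence would need to be around 5% over these ten weeks to give one expected case among twenty mice, and in young animals from an ordinary colony it should be far below that. Although chronic inflammation can promote cancer in some settings, your supposition excludes that here.

You should therefore expect no histologically confirmed tumours in either group: 0 of 10 with oxalate and 0 of 10 with carrier. Any palpable nodules should prove inflammatory or reactive, and should be recorded separately. That result would show no tumour induction under this regimen by week ten, although a study of this size and length could not exclude an uncommon or later effect.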